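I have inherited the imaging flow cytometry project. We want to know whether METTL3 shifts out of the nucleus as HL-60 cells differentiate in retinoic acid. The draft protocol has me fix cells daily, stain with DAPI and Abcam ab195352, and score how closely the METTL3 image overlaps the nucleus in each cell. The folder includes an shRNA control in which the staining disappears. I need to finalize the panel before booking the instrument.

The overlap score could stay high even if METTL3 moves, because ab195352 largely misses cytoplasmic METTL3 in stained cells. Our shRNA control establishes specificity but cannot expose an unseen pool. I'll put Proteintech 15073-1-AP in the panel instead, titrating against depleted cells in both masks. This antibody difference rests on one laboratory's evidence, so I'll first confirm that staining follows a cytoplasmic increase seen by fractionation and by anti-tag staining of tagged METTL3. The Abcam vial can serve for the fraction blots, where it recognizes both pools.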